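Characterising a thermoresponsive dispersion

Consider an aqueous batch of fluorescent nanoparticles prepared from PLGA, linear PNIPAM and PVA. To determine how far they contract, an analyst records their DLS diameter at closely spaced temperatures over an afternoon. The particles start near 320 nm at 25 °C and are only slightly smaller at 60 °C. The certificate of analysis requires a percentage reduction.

That percentage is meaningful only with a heating rate attached. Uncrosslinked PNIPAM particles become smaller the faster they cross their transition, and holding them hot in water does not erase this history. A leisurely scan can therefore miss most of the contraction.

Measure at 25 °C, heat without pausing to 60 °C at roughly 10 °C/min or faster, and measure again after about 30 seconds. Certify 100 × (1 − hot diameter/cold diameter), together with the achieved rate, medium, weighting and time since heating. Reserve stepped heating for a separate determination of the transition temperature.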